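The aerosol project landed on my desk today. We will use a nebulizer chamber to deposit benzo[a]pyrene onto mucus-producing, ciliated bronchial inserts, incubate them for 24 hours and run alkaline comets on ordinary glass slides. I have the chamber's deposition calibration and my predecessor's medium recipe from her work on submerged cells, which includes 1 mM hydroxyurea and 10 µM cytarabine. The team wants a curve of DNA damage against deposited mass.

Neither the nebulizer nor the slides change what those two drugs do during incubation. They keep excision repair gaps open, which I need, but at her concentrations they also raise damage in differentiated tissue given only vehicle. Copying her recipe could bury the lower part of my curve in background.

I will try quarter strength first, meaning 0.25 mM hydroxyurea and 2.5 µM cytarabine beneath the inserts for all 24 hours. Alongside it I will run none, one-eighth, half and full strength. Each gets vehicle aerosol or benzo[a]pyrene, aiming for about 0.57 µg/cm² deposited, since 0.23 µg/cm² or less may not register.

Those numbers come from a small amount of work with liquid dosing and CometChip, so my own slides must settle the choice. I want a clear benzo[a]pyrene response, no toxicity from the inhibitors alone and controls no higher than roughly 20–30% tail DNA. Once I have that, I will build the curve with and without inhibitors, referring each arm to its own vehicle aerosol.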